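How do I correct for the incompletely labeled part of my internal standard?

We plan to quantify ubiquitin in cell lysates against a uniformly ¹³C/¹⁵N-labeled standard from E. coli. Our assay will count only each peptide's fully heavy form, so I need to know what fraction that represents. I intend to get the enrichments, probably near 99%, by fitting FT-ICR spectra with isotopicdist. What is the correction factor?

Divide the heavy signal by p^C × q^N, where p and q are fractional ¹³C and ¹⁵N enrichments and C and N count those atoms. Those inputs need care, because edited isotopicdist can shift nearly fully labeled peptide peaks beyond 5 ppm, spoiling the fit. Check its lightest peak at 100% against the unlabeled monoisotopic mass plus 1.0033548 × C plus 0.9970349 × N Da. If they differ by about 1 ppm or more, substitute js-emass and check again. Then fit p and q with calibration and matching at 1 ppm, and calculate your correction from those values.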